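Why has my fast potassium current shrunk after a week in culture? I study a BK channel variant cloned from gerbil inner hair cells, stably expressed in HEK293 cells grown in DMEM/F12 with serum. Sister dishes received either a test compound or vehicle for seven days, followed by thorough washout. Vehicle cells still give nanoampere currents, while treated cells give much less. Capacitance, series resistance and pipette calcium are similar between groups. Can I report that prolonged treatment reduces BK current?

Yes, provided it repeats across independent cultures.

A week in DMEM/F12 would be a concern with inner hair cell explants from hearing gerbils. Those cells rely on resting transducer current to stay mature, and millimolar calcium closes most of the channels carrying it. They lose BK current by about day 5 and regain an immature inward rectifier, even without treatment. Buffering calcium to about 40 µM helps preserve their BK current.

Your channels are in HEK293 cells, which have no hair bundle, no resting hair cell transducer current and no mature hair cell state to lose. The cloned gene does not bring that dependence along. Keep your normal medium, since lowering calcium would be pointless and could weaken attachment.

Use the standard comparison. Measure leak-subtracted current at the same voltage and pipette calcium, divide by capacitance, and compare treated dishes with their vehicle sisters, counting independent cultures as replicates. Plot conductance against voltage to see whether activation has shifted or maximal conductance has fallen. Then report the reduction as an effect of treatment in this cell line.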